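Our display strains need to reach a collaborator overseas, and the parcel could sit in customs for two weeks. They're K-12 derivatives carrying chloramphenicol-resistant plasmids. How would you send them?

I'd send stab cultures, since K-12 survives for weeks at room temperature and dry ice would run out in customs.

- Stab a fresh colony into LB with 0.7% agar in a 2 mL screw-cap tube. Include chloramphenicol (25 µg/mL), plus 0.2% glucose if the promoter is lac or arabinose controlled.
- Grow overnight at 30°C, seal, and ship duplicates in leakproof triple packaging.
- Add about 500 ng of each plasmid dried on filter paper, so they can retransform if heat kills the cells.

Nonpathogenic engineered strains usually travel as UN3245, but have your biosafety office confirm this, and get any import permit and transfer agreement before dispatch. Ask your collaborator to streak on chloramphenicol on arrival, freeze glycerol stocks and sequence the inserts, since display constructs can accumulate mutations.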